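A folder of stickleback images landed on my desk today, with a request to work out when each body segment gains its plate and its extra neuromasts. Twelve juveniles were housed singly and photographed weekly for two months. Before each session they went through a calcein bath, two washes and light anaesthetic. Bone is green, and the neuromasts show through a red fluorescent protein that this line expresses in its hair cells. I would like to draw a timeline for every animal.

Can I trust the later pictures as much as the early ones? I would hesitate if the neuromasts had been labelled with DASPEI every week. In sticklebacks, repeating that dye is reported to give unreliable staining, so a missed organ could look like a late arrival or a real loss. I would then want one group for plates and fresh fish for each neuromast observation. Labs have had mixed results on this, and if I ever use DASPEI I should test restained animals beside first-time siblings at the same stage.

These fish, however, make their own neuromast label. The only dye they met repeatedly was calcein, which is suitable for weekly use over this span. I can go ahead with individual timelines.

For each fish and week, I will mark which segments contain any calcified sliver, and whether their neuromasts are absent, confined to the midline or off it. Then I will compare the first week with a plate against the first week with an off-midline neuromast. That gives the order to within a week, though it will not establish cause.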